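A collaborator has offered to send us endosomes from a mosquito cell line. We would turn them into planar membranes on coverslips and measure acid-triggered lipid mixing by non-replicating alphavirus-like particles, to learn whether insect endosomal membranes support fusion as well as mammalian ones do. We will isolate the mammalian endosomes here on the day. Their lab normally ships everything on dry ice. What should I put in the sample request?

Ask for endosomes that have never been frozen, shipped at about 4 °C and marked with the isolation date. Otherwise you will be comparing handling as well as species.

The concern comes from HEK293T endosomes assayed with Lassa pseudovirions. After freezing at −80 °C, those make malformed membranes on which particles bind as usual but fail to fuse. Refrigerated, they remain usable for a fortnight, at a cost of around 25% of their activity. Neither finding has been established for mosquito material. If it suffers similar damage on dry ice, however, good binding with no fusion could persuade you that insect membranes are poor targets.

Have your mammalian endosomes isolated on the same date and chilled for the same time. On arrival, make both sets of membranes, check that they are smooth, and score fusion as a fraction of docked particles, using one particle batch and neutral-pH controls. Repeat the untreated measurement in each later session to learn how long the insect stock lasts. Book the microscope for delivery day, and write "refrigerate, do not freeze" on the request.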